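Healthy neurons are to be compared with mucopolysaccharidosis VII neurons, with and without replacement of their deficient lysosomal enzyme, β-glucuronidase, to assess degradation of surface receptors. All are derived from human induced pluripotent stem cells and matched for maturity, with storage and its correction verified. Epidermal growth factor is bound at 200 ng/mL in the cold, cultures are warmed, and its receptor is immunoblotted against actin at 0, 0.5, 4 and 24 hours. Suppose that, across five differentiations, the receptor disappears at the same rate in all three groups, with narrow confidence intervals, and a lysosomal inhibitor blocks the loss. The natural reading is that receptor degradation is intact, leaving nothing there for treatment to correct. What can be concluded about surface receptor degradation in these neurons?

I'll start with whether the null result is believable. Maturity is matched and storage and correction are verified, so I can't blame an absent disease state. The inhibitor ties receptor loss to lysosomes. The gap between 0.5 and 4 hours could hide a delay if the band has already bottomed out by 4 hours, so the narrow intervals establish agreement only at the resolution sampled. Within that limit, I accept the result.

What does losing this band require? A high dose of EGF drives the receptor into the cell and on to lysosomes, where proteases need only cut it enough to remove the band. β-Glucuronidase performs none of those steps. It removes glucuronic acid from glycosaminoglycans such as heparan and chondroitin sulfate. The EGF receptor isn't a proteoglycan, so this assay asks whether storage secondarily disrupts its delivery or proteolysis.

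Can it stand for surface receptors generally? Some receptors and co-receptors, including syndecans and glypicans, carry the very chains that need the missing enzyme. Their protein cores could be cleaved on schedule while their partly degraded chains remain in lysosomes. Indeed, turnover of surface proteoglycans is an expected source of the storage verified in these cells. So there is a class of surface receptors whose complete degradation I expect to be defective and to respond to treatment, and this blot cannot see it. Even blotting their core proteins could miss it. Nor does strongly stimulated EGF receptor loss establish normal constitutive turnover of other receptors.

I would conclude only that ligand-induced lysosomal loss of EGF receptor protein is preserved at this dose and these times, with no detectable effect of enzyme replacement. That does not show that surface receptor degradation as a whole is intact, or that treatment has nothing there to correct.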